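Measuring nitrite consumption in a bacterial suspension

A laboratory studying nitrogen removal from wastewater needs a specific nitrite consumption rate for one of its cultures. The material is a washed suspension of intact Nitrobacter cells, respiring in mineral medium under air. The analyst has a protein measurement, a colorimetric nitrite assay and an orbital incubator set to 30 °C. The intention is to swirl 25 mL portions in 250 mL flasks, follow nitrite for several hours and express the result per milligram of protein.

Whether to agitate a nitrite assay depends on what is consuming the nitrite. In anoxic anammox extracts supplied with ascorbate and a phenazine mediator, limited evidence indicates that shaking lowers activity, even though it might be expected to help remove NO. Those slow, shallow reactions are best left standing under a large headspace.

The present suspension consists of whole aerobic cells that oxidize nitrite to nitrate. It contains no dilute anoxic extract to protect, and oxygen is a required substrate. An unmixed flask may run short of oxygen or allow cells to settle. The customary shaken incubation is therefore correct, and it proceeds as follows.

1. Dispense 25 mL of suspension into each of three 250 mL flasks, and fit closures that admit air. Prepare matching flasks of cell-free medium as blanks.
2. Bring all flasks to 30 °C in the dark while shaking at about 150 rpm.
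3. Start the reaction by adding nitrite to 0.5 mM, and take the first sample immediately.
4. Continue shaking, and withdraw small samples every 20 to 30 minutes for two to four hours. Filter each promptly so that consumption stops.
5. Dilute the filtrates into the range of the color assay, and read them against standards made in the same medium.
6. Plot concentration against time and fit the linear portion. If depletion is too small to measure clearly, repeat with more cells or a longer incubation. If nitrite runs out early, use fewer cells.
7. Subtract the blank's rate of loss. Divide the corrected rate in µM/s by the protein concentration in mg/mL to obtain nkat/mg.
8. Repeat at half the cell density. The rate per volume should halve, leaving the specific activity unchanged. If the thinner suspension is more active per milligram, oxygen supply may be limiting, so reduce the loading or shake faster.

Report the flask size, liquid volume and shaking speed with the result.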